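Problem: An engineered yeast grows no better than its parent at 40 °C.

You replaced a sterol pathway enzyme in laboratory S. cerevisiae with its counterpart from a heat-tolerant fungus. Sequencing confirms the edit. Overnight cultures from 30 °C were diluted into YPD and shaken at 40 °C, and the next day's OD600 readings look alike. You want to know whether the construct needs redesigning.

Keep the construct and lengthen the test. A thermotolerance benefit can stay undetectable for a day or two after cells leave 30 °C, possibly because both strains still use enzymes and lipids made there. Leaving saturated flasks longer adds few doublings, so transfer them daily.

1. Preculture five colonies per strain at 30 °C, keeping each as a separate lineage.
2. Start each at OD600 0.1 in 20 mL of YPD. Shake at 200 rpm, within 0.5 °C of 40 °C.
3. Every 24 hours, record OD600 and restart at 0.1. Transfer 2/OD600 mL and make up to 20 mL with fresh YPD.
4. Complete seven passages even if the first two show nothing. Plot them all, and continue if either strain is still drifting.
5. Average each lineage's 24-hour densities over a stable window specified beforehand, such as the last three passages. Compare strains using a two-sided Welch's t-test on those means.

Trust an advantage that persists across passages and lineages. Evidence on the length of the delay is limited, so read yours from the plot.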